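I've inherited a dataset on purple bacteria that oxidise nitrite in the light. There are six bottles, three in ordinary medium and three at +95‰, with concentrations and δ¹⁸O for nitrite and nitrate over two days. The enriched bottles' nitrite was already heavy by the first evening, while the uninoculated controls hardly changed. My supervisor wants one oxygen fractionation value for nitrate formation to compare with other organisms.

I'm tempted to fit all six and hand over E, from δnew nitrate ≈ ⅔δnitrite + ⅓δwater − E. It should be better determined than the oxidation and water effects inside it.

But that heavy nitrite means the cells are swapping its oxygen with water quickly. I'll represent this as k(δwater + εeq − δnitrite), keeping εeq abiotic and fitting whatever k exceeds the controls. If that description is incomplete, the mistake grows with enrichment and could land in E. Pooling would give me a precise-looking blend.

So I need one fit per bottle, with either sign allowed, and every parameter plotted against its water. A real constant will lie flat. Two levels won't establish a trend, so I'll request triplicates at ordinary, +25, +55 and +95‰ from one culture.

I don't know that these bacteria will show drift. If they don't, I'll pool. If they do, I'll try several fixed, shared k values. Should it persist, my supervisor gets the ordinary-water estimate, flagged as possibly biased, with the spread as model uncertainty.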